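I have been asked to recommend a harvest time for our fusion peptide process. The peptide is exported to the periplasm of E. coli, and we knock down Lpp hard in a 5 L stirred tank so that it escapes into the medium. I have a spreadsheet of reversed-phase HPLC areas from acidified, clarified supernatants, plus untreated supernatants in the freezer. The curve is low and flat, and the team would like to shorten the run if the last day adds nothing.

I can't choose a time from that curve yet. These cells shed outer membrane vesicles, which probably keep the peptide enclosed through acid treatment, so HPLC could be missing nearly all of it. Enclosure is an inference from one peptide in one host, so I need to check ours. Neither a spike, which is free peptide, nor a successful microtiter assay would settle it.

I'll heat the untreated supernatants in SDS sample buffer, without filtering or ultracentrifuging them. Several dilutions will go on Tricine gels, each with purified standards and a preinduction sample. After Coomassie staining, I'll measure only the intact band within the linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L, and multiplying by the liquid fraction converts that to broth titer.

The harvest recommendation will come from this time course, with a note that purification may not recover enclosed product. I'll use the spreadsheet only if HPLC matches the gel within replicate error in early, middle and late samples.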